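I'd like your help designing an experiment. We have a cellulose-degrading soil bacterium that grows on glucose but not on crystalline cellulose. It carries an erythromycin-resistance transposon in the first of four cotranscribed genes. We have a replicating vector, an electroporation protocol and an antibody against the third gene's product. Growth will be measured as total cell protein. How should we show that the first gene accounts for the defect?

You will want to add the gene back, which means giving the cell a second copy of sequence it already holds. Two copies can recombine, and the result may repair the surroundings as well as the part under test.

Your transposon may be silencing three later genes. A single crossover downstream of it would place the plasmid's promoter and an intact first gene ahead of them, and a double crossover could remove it entirely. Either would inflate the first gene's apparent contribution, since any amount of the recovered growth could come from the others.

Even an independently replicating plasmid with that gene alone can restore downstream expression, in all clones from separate transformations. Recombination is the probable cause, though unconfirmed. An empty vector won't reveal it, because it lacks the matching sequence.

So complement, and use your antibody on wild type, mutant, empty vector and complemented clones, sampling the cultures whose growth you measure. Check those clones for integration by vector-to-chromosome PCR or Southern blot, and for repair with chromosomal primers outside the cloned region. Neither erythromycin resistance nor recovery of free plasmid excludes integration. Growth without the downstream protein supports the first gene. If the protein returns, separate the genes by supplying only the last three to the mutant, and verify their expression.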